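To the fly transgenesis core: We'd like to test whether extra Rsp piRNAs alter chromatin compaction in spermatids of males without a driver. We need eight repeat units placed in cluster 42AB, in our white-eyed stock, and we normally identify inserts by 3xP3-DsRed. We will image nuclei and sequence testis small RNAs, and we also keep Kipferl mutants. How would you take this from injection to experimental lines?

Thanks for the details. Your screening gene would end up within the heterochromatic region that has to produce your RNAs. A strong promoter in that position may interfere with how transcripts are made or sorted, without preventing them from accumulating. You might then see plenty of Rsp reads and normal nuclei, and drop a sound hypothesis.

DsRed left in a cluster can hide an insert's effect on drive despite overexpression. That finding is limited to a single construct, but we would check for it before trusting normal compaction.

We suggest a loxP site at each end of the marker. We'll validate the insertion, pass it through a Cre stock, and return Cre-free flies with PCR confirmation that the repeats survived and DsRed did not. Image and sequence these alongside the marked and parental lines, and base your conclusion on the unmarked flies.

You should also elevate the RNAs from their own locus. Your Kipferl mutants might serve, provided that replicated sequencing first shows more Rsp small RNAs in testes of the genotype you image.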